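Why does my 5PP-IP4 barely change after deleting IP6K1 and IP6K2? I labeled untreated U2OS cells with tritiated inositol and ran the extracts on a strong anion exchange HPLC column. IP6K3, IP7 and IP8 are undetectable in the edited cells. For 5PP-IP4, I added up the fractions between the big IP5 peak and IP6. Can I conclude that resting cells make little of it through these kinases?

Summing that stretch is the natural first move, but it combines two peaks that can move in opposite directions. The earlier one is I(2,3,4,5,6)P5 or its mirror image I(1,2,4,5,6)P5, and it grows when IP6Ks are lost. That gain can disguise a large drop in the later peak, where 5PP-IP4 runs.

Collect narrower fractions and locate both peaks with standards. Recombinant IP6K1 will make the earlier marker from labeled IP6 plus ADP, and the later from labeled I(1,3,4,5,6)P5 plus an ATP-regenerating system. Integrate each alone and divide by the sample's lipid counts. For the later peak, calculate R as knockout over wild type in at least three paired labelings. The IP6K-dependent portion is about 1 − R, and it can be most of the peak even in resting cells.

Expect some counts to survive. Given your controls, these point to a co-eluting compound, which you should list as unidentified. If it increases after editing, 1 − R will run low. This behavior is not established across lines or gradients, so rely on your own R.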